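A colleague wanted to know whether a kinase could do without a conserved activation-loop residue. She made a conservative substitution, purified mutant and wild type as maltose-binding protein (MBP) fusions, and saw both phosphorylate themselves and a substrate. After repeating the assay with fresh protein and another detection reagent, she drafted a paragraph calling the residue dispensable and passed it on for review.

These signals are produced by a kinase joined to a large partner, which may affect mutant and wild type unequally. A mutant can be active with MBP yet almost silent with GST, although wild type works with both. MBP might support a marginal fold, or GST dimerization might aggravate a defect. Her repeats show only that her construct behaves reproducibly.

The most valuable addition is a second tag, ahead of any further substitutions. She should proceed as follows.

1. Purify wild type, mutant and a kinase-dead control as both MBP and GST fusions in parallel, making independent preparations.
2. Cleave a portion of each and remove the tag. Differences in folding or phosphorylation acquired during expression may survive this step.
3. Assay autophosphorylation and substrate phosphorylation together, using equal molar kinase concentrations within the linear range.
4. Calculate (mutant rate − kinase-dead rate)/(wild-type rate − kinase-dead rate) for each format, and judge differences against the variation between preparations.
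5. Call the substitution tolerated if activity persists throughout, or the residue required in vitro if it is always near zero. Otherwise, report construct dependence and examine aggregation, stability and activation-loop phosphorylation.

Phosphomimetics may not settle a disagreement, because acidic replacements can disable a kinase even where a conservative change is tolerated. Any claim that the site is phosphorylated needs direct detection.

To test biological function, she should express the mutant from its native promoter in a null background, beside a wild-type rescue at comparable protein levels. An active fusion does not guarantee rescue, and failed rescue could reflect a regulatory role.

The evidence for such tag effects is narrow and establishes neither their cause nor which tag to trust. Until she has checked her own kinase, the paragraph should say, provisionally, that the mutant retains activity as an MBP fusion.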